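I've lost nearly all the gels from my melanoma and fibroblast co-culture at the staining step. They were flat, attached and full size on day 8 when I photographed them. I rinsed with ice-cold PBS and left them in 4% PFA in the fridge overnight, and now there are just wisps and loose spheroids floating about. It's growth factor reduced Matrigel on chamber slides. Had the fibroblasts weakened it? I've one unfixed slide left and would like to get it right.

The cold is the likely culprit, as gels that were flat and full size on day 8 argue against fibroblast damage. Matrigel liquefies when chilled, and PFA alone holds it together poorly and can loosen it further.

For the last slide:

- Rinse once, gently, with 37°C PBS containing calcium and magnesium.
- Fix in prewarmed 2% PFA with 0.1 to 0.25% glutaraldehyde in PBS for 20 to 30 minutes at room temperature. The glutaraldehyde crosslinks the gel.
- Wash three times, then quench autofluorescence with fresh 1 mg/mL sodium borohydride in PBS, twice for 5 minutes. Watch that bubbles don't lift the gel.
- Permeabilise with 0.5% Triton X-100 for 15 minutes, then block and stain at room temperature. Pipette at a corner and always leave a little liquid behind.

Take one chamber through fixation first if you can spare it, keeping the fixative brief and bearing in mind that its fumes can reach the live neighbours. Glutaraldehyde masks some epitopes, so for a sensitive antibody use warm 2% PFA alone for 20 minutes and accept a more fragile gel.

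Don't throw out the floating spheroids, as they're fixed and should still stain. Collect them with a BSA-coated wide-bore tip and stain in a tube or embed in agarose for sections, though you'll have lost their arrangement in the gel.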